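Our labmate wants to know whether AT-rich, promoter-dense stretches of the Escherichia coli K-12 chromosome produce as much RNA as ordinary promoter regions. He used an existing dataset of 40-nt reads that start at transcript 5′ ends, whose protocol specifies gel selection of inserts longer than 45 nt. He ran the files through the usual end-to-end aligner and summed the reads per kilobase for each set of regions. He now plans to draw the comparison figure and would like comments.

The comparison depends on which reads survived alignment. Whatever the gel protocol says, about half the reads in such a library can reach the 3′ adapter, and more than a few adapter bases will prevent end-to-end alignment. Because short and full-length inserts can originate at different loci, an active region could look silent. He should redo the analysis as follows.

1. Locate the adapter in the raw reads and plot where it begins. If it is undocumented, look for a recurring sequence after genome-matching prefixes. Rescue is unnecessary if adapter is rare and nearly all reads align whole.

2. Trim it, leaving the 5′ ends alone. Record insert lengths and align both trimmed and untrimmed reads end-to-end.

3. Match the 5′ prefixes of unaligned reads exactly, shortening by one base each round and retiring reads once they match. Label an insert short only when adapter follows, since errors and mispriming also end matches.

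4. Set a minimum length using 2G/4^k, the expected chance matches for k bases in a genome of size G. For 4.6 Mb, this is 0.55 at 12 nt and 0.035 at 14 nt. Begin at 14–16 nt, adjust with shuffled reads, and report anything shorter as tentative.

5. Count 5′ bases by strand, weighting each of n equally good locations by 1/n and also keeping unique-only counts. Keep full-length reads, confirmed short inserts and other prefixes apart.

6. Verify that the mapping gain fits the number of adapter-bearing reads long enough to map, and that recovered ends gather at known starts.

7. At each length, calculate enrichment as (reads in the regions / all mapped reads of that length) / (total region length / G). Uniform coverage gives 1. Include non-promoter controls, and confirm with unique reads, requiring adapter for short ones.

The figure should show enrichment against insert length, since pooling could overstate productive transcription. An excess of short inserts would only hint at abortive initiation, because very short matches are unreliable and random priming can make inserts shorter than their RNAs.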